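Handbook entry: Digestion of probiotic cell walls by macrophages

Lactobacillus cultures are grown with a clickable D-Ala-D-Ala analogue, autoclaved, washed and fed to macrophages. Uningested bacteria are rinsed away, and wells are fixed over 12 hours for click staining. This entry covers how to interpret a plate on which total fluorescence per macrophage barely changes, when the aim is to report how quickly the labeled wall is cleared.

1. Check whether the bacteria can build wall. Live intracellular bacteria can incorporate leftover probe after washing, which hides degradation behind a steady signal. These were autoclaved, so they cannot replace lost label, and a synthesis inhibitor would add nothing.
2. Use the ordinary time course. Subtract background and integrate fluorescence over each macrophage, because ingested material moves between compartments.
3. Divide by the starting value to obtain the fraction remaining.
4. Report a flat curve as little clearance of labeled wall within 12 hours. Omit a half-life, since estimating one requires a measurable decline.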